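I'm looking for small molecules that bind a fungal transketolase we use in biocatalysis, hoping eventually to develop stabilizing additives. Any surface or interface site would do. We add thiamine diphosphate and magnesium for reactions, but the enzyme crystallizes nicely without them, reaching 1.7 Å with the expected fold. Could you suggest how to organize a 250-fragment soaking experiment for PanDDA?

Grow the screening crystals with thiamine diphosphate and magnesium, leaving substrates out. Without its cofactor, the enzyme can diffract beautifully while the binding loops vary between crystals, flooding PanDDA with events that aren't fragments. You have no use for that pocket anyway.

Keep free cofactor in the drop above 19 times its Kd, which gives over 95% occupancy, and verify that it survives a mock soak. I am extrapolating from slim evidence on another enzyme class, so test roughly 40 solvent-only crystals for repeated loop events before soaking the whole collection.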